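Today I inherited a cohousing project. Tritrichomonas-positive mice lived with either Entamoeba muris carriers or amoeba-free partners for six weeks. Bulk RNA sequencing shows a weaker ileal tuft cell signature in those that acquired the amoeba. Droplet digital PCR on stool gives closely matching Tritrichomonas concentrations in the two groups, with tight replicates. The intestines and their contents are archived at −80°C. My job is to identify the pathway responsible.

Those tight replicates only tell me that stool was measured precisely. Cecal Tritrichomonas could still have dropped, and that is the quantity tuft transcripts track. Before hunting pathways, I will run the droplet assay on archived cecal contents and fit the signature against cecal copies, group and sex, allowing for cage. Ileal contents amplify too inconsistently, and high cecal succinate would not establish equal burden. If the groups fall along one line, I will report an association with reduced burden. A gap at similar burdens would justify looking for suppression or metabolic change.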